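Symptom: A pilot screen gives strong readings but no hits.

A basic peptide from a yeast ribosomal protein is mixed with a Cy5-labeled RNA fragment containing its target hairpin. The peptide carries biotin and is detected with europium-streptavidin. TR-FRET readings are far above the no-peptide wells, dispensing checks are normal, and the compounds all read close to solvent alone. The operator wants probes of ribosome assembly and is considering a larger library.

**Possible cause.** The signal may be largely independent of the binding site, in which case a larger library will not help. Streptavidin detection can produce bright signal that resists competition, perhaps by clustering molecules on its four biotin sites. Extra RNA can also contribute nonspecific binding. The clustering explanation is unproven, and this guidance comes from Tat-TAR in one buffer, so diagnose before replacing anything.

**Diagnosis**

1. Obtain RNA lacking the recognition bulge or loop, with and without dye. Also obtain arginine-substituted peptide, with and without tag, and unlabeled wild-type partners.
2. Measure R = emission at 665 nm / emission at 615 nm with each labeled mutant replacing its normal counterpart. R should approach the no-peptide level, although mutant RNA may not reach it.
3. Add increasing amounts of each unlabeled partner to the normal mixture, including a tenfold excess. Only wild types should compete. If both tests pass, keep the format and go to step 7.

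**Remedy**

4. Change to europium anti-FLAG and an N-terminally FLAG-tagged peptide comprising the motif and a few native flanking residues. Simply transferring biotin to the RNA can leave the fault intact.
5. Trim the RNA to a short 5′-Cy5 hairpin, then repeat steps 2 and 3. Let those results decide the format, even if brightness falls sharply.
6. Titrate peptide against RNA from about 50 nM each. Adjust antibody separately from 2.5 nM, since an excess reduces signal. Allow 30 minutes with compounds before adding antibody and 30 minutes afterward.
7. Compare uninhibited with competitor-treated wells using Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. Resume screening above 0.5.
8. Verify hits by gel shift, then measure ribosome assembly, an unrelated process and viability in cells. Expect to lose most hits, and suspect another target when cellular potency greatly exceeds biochemical potency.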